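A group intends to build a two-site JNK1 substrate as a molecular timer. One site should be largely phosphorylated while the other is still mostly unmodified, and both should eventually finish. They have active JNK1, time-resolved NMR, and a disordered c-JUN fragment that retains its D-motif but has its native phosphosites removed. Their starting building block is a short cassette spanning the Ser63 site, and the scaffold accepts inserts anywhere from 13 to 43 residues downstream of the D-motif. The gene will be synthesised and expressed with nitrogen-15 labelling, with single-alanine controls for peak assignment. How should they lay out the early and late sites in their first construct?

Two copies of the Ser63 cassette, placed 13 and 43 residues from the D-motif, would make a timer only if distance alone slowed the second one enough. The required gap is substantial. For roughly independent first-order reactions, having the early site 90% modified while the late one is about 20% modified takes a tenfold difference in rate.

A disordered chain is an unreliable way to get that difference. Docking tethers the substrate, but the intervening residues can loop, so a distant site can still reach the active site readily. Its effective concentration may fall with distance, while a close site may be constrained by reach. Two equally good cassettes could therefore fill at similar rates. Identical flanking sequences would also invite overlapping NMR peaks, which alanine controls can identify but cannot separate.

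Nor are JNK sites interchangeable just because each has a following proline. The acceptor residue and its neighbours affect recognition and turnover, and c-JUN offers a natural contrast, with Ser63 modified quickly and Thr91 and Thr93 more slowly. How much of that comes from sequence and how much from position need not be settled to build a timer. Keeping each site in its own sequence and its native position preserves both contributions. It is also a safer way to get a slow but usable site than removing the proline, which could prevent completion.

Competition from other native phosphosites has already been removed, but restoring the threonine region intact would bring back two acceptors. Thr93 therefore needs to stay mutated, with some risk that this changes the rate at Thr91. The planned time course will show the actual separation, and since the gene is being synthesised, using different cassettes adds essentially no work.

For the first construct, they should put the Ser63 cassette with its serine about 13 residues downstream of the D-motif as the early site. The late site should be Thr91 in its own flanking sequence, about 41 residues downstream, with Thr93 replaced by alanine and Pro92 retained.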